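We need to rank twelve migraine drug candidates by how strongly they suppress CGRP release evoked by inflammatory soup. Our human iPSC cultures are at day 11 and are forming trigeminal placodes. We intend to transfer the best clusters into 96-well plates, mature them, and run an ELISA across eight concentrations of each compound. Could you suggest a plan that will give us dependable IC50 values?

Selecting clean clusters is customary, but it can leave you with no evoked release to inhibit. Placodes lose CGRP without the adjacent flat cells, which seem to support peptidergic fate.

Around day 15, dissociate clusters and flat cells together using Accutase. Plate on Matrigel at 200,000 cells/cm², or 64,000 per 0.32 cm² well, in medium containing 2 µM forskolin. That well count is extrapolated, so pilot nearby densities. At day 55 or later, with forskolin matched throughout, confirm that soup raises CGRP severalfold over vehicle. Only then run your inhibition curves.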